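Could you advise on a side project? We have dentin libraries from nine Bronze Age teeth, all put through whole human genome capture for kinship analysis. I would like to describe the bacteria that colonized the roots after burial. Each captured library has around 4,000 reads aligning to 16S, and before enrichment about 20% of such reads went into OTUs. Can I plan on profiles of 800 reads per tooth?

Plan on roughly 120–240, which may be too few to profile. Capture can sharply reduce the share of apparent 16S reads that receive an OTU, without reducing the 16S proportion. Expect to lose about half in calculus and more in dentin.

Multiply the captured 16S count by the shotgun assignment rate and then by r, the ratio of captured to shotgun assignment rates. For dentin, start with 0.15–0.3, so your range runs from 4,000 × 0.2 × 0.15 to 4,000 × 0.2 × 0.3.

That range is provisional. Run several libraries' pre-capture and post-capture reads through one pipeline to find your own r, tracking 16S proportion and assignment rate separately. Examine rejected reads for human matches, low complexity and chimeras. Look at duplication before buying more reads, because sequencing leftover uncaptured library may be better value.

Rarefy according to the counts actually assigned, and compare pairs at matching depth. Phylum proportions tend to survive capture in calculus, but you will need to establish that for your dentin.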